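Cooking gas adds little carbon to city air, yet leaving it out of a pollution model can markedly raise the share blamed on burning garbage. The model divides carbon among sources using chemical markers, and probably hands the markers from gas to the sources that remain. The fit looks almost as good.

Brain scans that measure blood flow with magnetically labelled water have a similar weakness. The usual analysis sets the signal from cerebrospinal fluid to zero. Labelled water does reach that fluid, however, so neighbouring grey matter gets the credit and its flow is overstated.

In both, something is settled beforehand, and the quantities still open to adjustment pay for the mistake.

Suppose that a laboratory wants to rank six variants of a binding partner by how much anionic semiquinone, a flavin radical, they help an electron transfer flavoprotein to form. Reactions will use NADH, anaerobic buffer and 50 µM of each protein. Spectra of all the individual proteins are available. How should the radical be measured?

Fitting with those spectra settles beforehand that binding contributes nothing to absorbance, much as gas and fluid were assumed to contribute nothing. Radical concentration takes up the error. Here, though, the omitted contribution can be negative: a partner can lower the radical's absorbance while increasing its yield. A helpful variant could thus rank last, and since variants may differ, no shared correction is safe.

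Make the semiquinone first, by anaerobic dithionite titration, and mix it with each variant. Compare each spectrum with the dilution-corrected sum of its ingredients. Then rank the variants by electron paramagnetic resonance, which counts unpaired electrons, using frozen reaction endpoints, a partner-free control and semiquinone standards spanning 5–80 µM.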